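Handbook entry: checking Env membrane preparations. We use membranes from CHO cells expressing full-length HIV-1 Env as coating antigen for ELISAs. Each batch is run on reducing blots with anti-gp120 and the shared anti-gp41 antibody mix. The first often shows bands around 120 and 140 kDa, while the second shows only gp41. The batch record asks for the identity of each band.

1. Enter the upper band as probable gp160, because antibody mixes can stain gp41 heavily yet overlook precursor.
2. Probe a duplicate blot with the membrane-proximal gp41 antibody 2F5 (2 µg/ml), provided its epitope is present. Even weak specific staining of only the upper doublet band supports precursor.
3. Include untransfected membranes and comparably loaded gp160, because blanks otherwise mean little and this behavior needs verifying in CHO material.
4. Corroborate with complete PNGase F digestion, which leaves gp120 near 60 kDa and precursor near 90, and with GNA lectin, which favors immature glycans.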